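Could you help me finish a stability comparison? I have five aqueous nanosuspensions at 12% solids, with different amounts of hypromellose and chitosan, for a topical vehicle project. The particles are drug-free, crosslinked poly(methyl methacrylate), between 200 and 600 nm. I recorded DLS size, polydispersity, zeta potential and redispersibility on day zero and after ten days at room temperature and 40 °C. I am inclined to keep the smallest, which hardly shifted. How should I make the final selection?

You can select from the measurements you already have. I would insist on microscopy first if these were crystals of a drug that dissolves appreciably in the vehicle. There, material leaves the finest particles and deposits as long needles, faster with heat, and acceptable DLS figures can conceal the change.

Your particles are crosslinked polymer and carry no drug. They cannot dissolve and recrystallise, so the smallest candidate deserves no special suspicion. What you need to compare is clumping and sediment packing.

Start by tabulating each formulation's change in Z-average and polydispersity at both temperatures, alongside the repeatability of the readings. Next, compare zeta potentials at matched pH and ionic strength, since chitosan's charge depends on its surroundings. Drop anything that cakes or stays enlarged after your standard shaking procedure. If the smallest still comes out best, keep it and make it again to verify that the behaviour is reproducible. Finally, repeat those checks in the intended topical base, and run longer storage before assigning an expiry date.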